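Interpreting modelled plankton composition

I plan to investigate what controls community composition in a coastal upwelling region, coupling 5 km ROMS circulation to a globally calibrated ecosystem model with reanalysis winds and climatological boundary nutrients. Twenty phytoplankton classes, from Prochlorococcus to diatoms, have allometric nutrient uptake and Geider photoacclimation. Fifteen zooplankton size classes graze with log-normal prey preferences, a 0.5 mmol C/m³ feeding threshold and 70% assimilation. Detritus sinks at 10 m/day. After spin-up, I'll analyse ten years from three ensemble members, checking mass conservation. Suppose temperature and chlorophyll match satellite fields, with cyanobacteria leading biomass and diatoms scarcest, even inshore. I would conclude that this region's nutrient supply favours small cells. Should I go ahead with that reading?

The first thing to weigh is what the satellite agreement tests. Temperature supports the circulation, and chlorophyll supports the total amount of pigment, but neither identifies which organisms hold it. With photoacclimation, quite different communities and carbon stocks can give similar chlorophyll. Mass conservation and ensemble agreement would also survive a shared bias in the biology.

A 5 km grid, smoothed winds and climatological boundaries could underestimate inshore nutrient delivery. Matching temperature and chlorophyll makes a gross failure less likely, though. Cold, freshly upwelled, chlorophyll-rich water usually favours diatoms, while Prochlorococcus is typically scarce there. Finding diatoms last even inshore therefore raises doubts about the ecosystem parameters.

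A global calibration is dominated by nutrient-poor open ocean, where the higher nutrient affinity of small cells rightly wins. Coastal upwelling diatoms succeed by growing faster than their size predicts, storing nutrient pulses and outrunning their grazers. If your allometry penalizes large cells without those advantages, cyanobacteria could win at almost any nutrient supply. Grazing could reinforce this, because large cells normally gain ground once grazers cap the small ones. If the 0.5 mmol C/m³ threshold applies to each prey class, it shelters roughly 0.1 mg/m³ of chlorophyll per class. However it is applied, is one value justified for fifteen grazer sizes? Nothing in your plan tests that, and it helps set how far each size of prey can be grazed down.

Reasoning cannot rank this above the growth traits. What has been found in model experiments, on evidence that is still thin, is that a shared threshold can by itself make cyanobacteria lead even in coastal upwelling, with believable chlorophyll. It seems to overprotect small cells. Halving or doubling it does not restore diatoms, but giving small grazers low thresholds and large grazers high ones can.

I would hold the conclusion and rerun with thresholds of about 0.012·V^0.27 mmol C/m³, with grazer volume V in µm³, leaving everything else unchanged. Check both runs against regional pigments or cell counts. If diatoms take over inshore, nutrient supply alone did not explain their scarcity.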